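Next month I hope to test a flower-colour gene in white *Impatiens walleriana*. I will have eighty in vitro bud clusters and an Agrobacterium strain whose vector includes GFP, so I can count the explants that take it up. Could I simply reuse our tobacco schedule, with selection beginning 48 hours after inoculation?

The standard 48 hours is too short for these clusters and would make a workable method appear to fail. They show no GFP after one or two days of co-culture, while roughly 30% express it after six or seven. After inoculating, remove the suspension and put them on barely damp filter paper without agar, using 40 µL of inoculation medium per 100 mm dish. Hold them at 24°C in darkness, and look out for drying or bacterial overgrowth. Give them six days there before you start selection.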